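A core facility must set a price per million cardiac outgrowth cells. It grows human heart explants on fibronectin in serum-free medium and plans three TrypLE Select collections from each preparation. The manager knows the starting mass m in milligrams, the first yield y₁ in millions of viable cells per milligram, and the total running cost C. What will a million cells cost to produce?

The natural first estimate is C/(3my₁). Yet yield requires both emergence and attachment. TrypLE can impair attachment, probably by stripping fibronectin that no serum replaces. Later yields may then collapse, pushing the cost toward C/(my₁).

Therefore, recoat between collections with 10 µg/mL fibronectin in saline for 30 minutes before refeeding. With total recoating expense R and measured later yields y₂ and y₃:

Cost per million = (C + R)/[m(y₁ + y₂ + y₃)].

Evidence is scant and setups differ, so measure those yields with and without recoating across several donors before quoting.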